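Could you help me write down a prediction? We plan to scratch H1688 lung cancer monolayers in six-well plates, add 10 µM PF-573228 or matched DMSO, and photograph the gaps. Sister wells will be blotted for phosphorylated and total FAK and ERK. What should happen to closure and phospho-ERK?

You are predicting a downstream signal from a block placed upstream. In living cells that can fail, possibly because the block also releases the pathway's own restraints. A reversal needs cells that respond that way, as Caco-2 can: there, this FAK inhibitor can raise phospho-ERK within an hour and keep it high for a day while migration slows. Results differ among laboratories and lines for untested reasons, so the direction has to be checked line by line.

Your cells, however, are H1688, where the response to this drug at this dose is known and follows the diagram. Predict slower closure and lower phospho-ERK than in DMSO. Run the experiment as planned, and check the prediction on the blots you already intend to make.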